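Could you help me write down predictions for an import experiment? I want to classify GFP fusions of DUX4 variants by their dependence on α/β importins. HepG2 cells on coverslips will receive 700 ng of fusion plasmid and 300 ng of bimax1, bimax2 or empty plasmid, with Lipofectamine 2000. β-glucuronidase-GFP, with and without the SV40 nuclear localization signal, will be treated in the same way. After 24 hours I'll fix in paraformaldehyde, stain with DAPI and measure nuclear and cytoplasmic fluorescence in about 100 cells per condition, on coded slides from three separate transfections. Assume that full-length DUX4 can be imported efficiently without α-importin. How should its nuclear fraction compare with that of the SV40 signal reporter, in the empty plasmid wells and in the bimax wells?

I picture a cell taking up both plasmids together. Over the next hours, bimax accumulates alongside the fusion and binds importin α very tightly. Newly made SV40 reporter is then stranded, being far too large to diffuse through pores. A little may enter early, but most is made after inhibition begins.

Could any extra cargo do the same through competition? It would have to keep most of an abundant, recycling receptor pool occupied. Ordinary cargo is released within minutes, whereas bimax resists release, so I doubt expression alone would suffice. Either way, a protein bypassing importin α would escape.

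I also wonder whether the cell is healthy at fixation, since both DUX4 and bimax become toxic. At 24 hours I'd expect some losses, but enough flat cells with intact nuclei to score.

With empty plasmid, I therefore predict that DUX4 and the SV40 reporter will both be strongly nuclear, roughly 80–90% of the signal. With either bimax, DUX4 should stay near that level, while the reporter becomes mainly cytoplasmic, approaching the signal-free β-glucuronidase-GFP, which stays cytoplasmic throughout. That contrast would show that DUX4 does not require importin α, although it could still use importin β directly.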